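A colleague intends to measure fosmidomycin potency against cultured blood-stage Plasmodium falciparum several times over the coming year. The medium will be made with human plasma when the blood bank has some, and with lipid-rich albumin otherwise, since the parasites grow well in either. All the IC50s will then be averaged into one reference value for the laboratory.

The switching of supplements needs to go. Parasites can do without lipid salvage until fosmidomycin blocks their isoprenoid synthesis, so equally healthy cultures can give unequal IC50s. In NF54, just 10% human plasma is protective, and stripping its lipids cuts the IC50 to about a third. Other strains and donors may give a different margin. The proposed average would partly reflect the blood bank's deliveries.

Using albumin throughout would give a consistent condition, though parasites retain some prenol kinase-dependent protection in it, as they do in delipidated plasma.

To learn what a plasma lot contributes, the colleague should compare 10% whole and 10% delipidated plasma from that donor in three paired 72-hour assays, sharing red cells and readout. The delipidated medium needs 30 µM palmitate, 30 µM oleate and 6 µM cholesterol, and each medium needs untreated controls. A repeatable drop with similar control growth shows that the medium matters.

For the reference value, reserve one lot of one supplement, fix and state its concentration, and average only those runs.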